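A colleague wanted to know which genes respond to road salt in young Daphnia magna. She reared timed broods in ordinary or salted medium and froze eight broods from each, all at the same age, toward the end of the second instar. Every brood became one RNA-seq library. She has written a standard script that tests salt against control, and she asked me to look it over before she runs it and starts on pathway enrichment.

Her gene list could report a slower molt cycle as repression by salt. Equally old broods in one instar can occupy different molt sub-stages, and that difference can dominate expression. If salted broods lag, genes that climb before molting will appear suppressed, however many replicates she adds.

I advised her to read each brood's phase from chitin synthase 1 (kkv) and neverland1 (nvd1), both low after a molt and high before the next. She should display them on a principal component plot of about 500 highly variable genes, label any sub-stages, and count salted and control broods in each. Only sub-stages with replicates of both belong in the comparison, and exclusions need reporting.

The first principal component of the two markers' variance-stabilized counts then scores the remaining phase variation. Provided the groups' scores overlap, she can test `~ phase + salt` against `~ phase` by likelihood ratio.

The evidence comes from one D. pulex clone, so she should confirm that the markers move together in her animals. If they show no split, every brood stays.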